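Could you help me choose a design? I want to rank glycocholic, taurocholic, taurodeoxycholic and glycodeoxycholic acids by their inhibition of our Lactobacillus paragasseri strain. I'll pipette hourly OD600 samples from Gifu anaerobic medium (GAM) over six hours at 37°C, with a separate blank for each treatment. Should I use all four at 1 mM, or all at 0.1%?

Background absorbance from the bile salts is covered by your separate blanks.

A uniform dose, though, assumes that every additive leaves the medium fit to sample until the last reading. Where one gradually changes its texture, the comparison mixes effects on cells with failures of sampling, which no subtraction removes. Your glycodeoxycholic acid (GDCA) arm carries that risk, and could land too high or too low in the ranking.

Go with 1 mM. GDCA at 0.1%, about 2 mM, can turn GAM solid during incubation, while 0.05%, about 1 mM, allows the six-hour assay. The other three are usable at 0.1%, even taurodeoxycholic acid with its identical core, but equal molarity gives the fairer ranking anyway. The observation comes from one unexplained report, so first incubate each mixture for six hours, with and without your strain. Check hourly that it pours and pipettes, and lower the concentration if it starts to thicken.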